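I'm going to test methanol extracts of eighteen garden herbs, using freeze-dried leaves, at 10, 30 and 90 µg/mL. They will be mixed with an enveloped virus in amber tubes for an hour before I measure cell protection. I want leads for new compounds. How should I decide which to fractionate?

You want something unusual from samples that all carry similar background chemistry. When part of that background works at minute concentrations, an ordinary sample can score as well as an exceptional one.

Your leaves will probably contribute the chlorophyll derivative pheophorbide A, so a high score might buy you months of purifying a known pigment.

Traces can be responsible for all of an extract's protection, and excluding light during incubation is no guarantee against it. Experience varies between labs, so establish its effect in yours. Run a dilution series of the pure compound three separate times in your assay, and quantify it in each herb by HPLC at 650 nm against a standard. From these, predict protection at each dose, going lower if the prediction saturates. Fractionate non-toxic extracts that protect by over 80% and clearly outperform the prediction. Allow about ten percentage points for noise initially, then refine that using your controls and the curve's uncertainty.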